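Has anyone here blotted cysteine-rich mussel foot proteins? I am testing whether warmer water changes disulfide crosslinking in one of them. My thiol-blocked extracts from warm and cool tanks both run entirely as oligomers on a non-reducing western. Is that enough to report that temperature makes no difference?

Not yet, because sparse and dense crosslinking can both give all-oligomer lanes. Try partial reduction, which should free the sparsely linked subunits sooner. Run warm beside cool at 0, 1, 4, 10 and 30% β-mercaptoethanol, keeping protein concentration, incubation and heating the same. Those doses are starting guesses, but keep the high ones, since your everyday "complete" reduction may be partial with so much cysteine. Find a dose where the cool sample contains both monomer and oligomer, compare the oligomer share of total signal there, and confirm with fresh animals.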